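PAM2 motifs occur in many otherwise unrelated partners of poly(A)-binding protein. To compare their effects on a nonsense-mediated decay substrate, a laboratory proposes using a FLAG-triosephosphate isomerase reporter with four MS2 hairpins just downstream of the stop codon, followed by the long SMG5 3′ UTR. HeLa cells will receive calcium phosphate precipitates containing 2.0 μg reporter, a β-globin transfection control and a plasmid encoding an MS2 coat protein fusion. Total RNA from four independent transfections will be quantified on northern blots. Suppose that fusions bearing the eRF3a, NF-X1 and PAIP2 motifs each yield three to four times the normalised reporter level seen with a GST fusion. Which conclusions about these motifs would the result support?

I start with what these peptides share. Their parent proteins do different jobs, but each PAM2 motif binds the MLLE domain of poly(A)-binding protein. The long SMG5 3′ UTR promotes decay by separating termination from the poly(A) tail, so recruiting PABPC1 just behind the stop codon should protect the message. The GST fusion accounts for coat protein occupying the hairpins, and β-globin accounts for delivery and loading.

Could the fusions simply stop translation, which this decay requires? To raise the RNA three- to fourfold, each would have to repress translation substantially more than GST does. Yet the hairpins lie beyond the coding region, clear of scanning and elongating ribosomes. PAIP2 is a repressor, but it acts mainly through its separate PAM1 region, which is absent here, and recruited PABPC1 generally favours translation. I therefore think repression by all three motifs is unlikely. A FLAG blot could confirm continued translation, though the interpretation need not wait for it.

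I also consider whether similar results imply similar potency. Four hairpins and overexpressed fusions could let both weak and strong binders recruit enough PABPC1 for near-maximal protection. That is plausible enough to prevent ranking their affinities, particularly across a range as narrow as three- to fourfold, but it does not undermine the finding that each works.

I would conclude that all three motifs are sufficient, when tethered near the stop codon, to raise the level of this decay substrate to a broadly similar extent. The likeliest explanation is a shared ability to recruit PABPC1 and antagonise nonsense-mediated decay, with nothing unique to the motif from the termination factor eRF3a. Binding-defective motifs and a decay-insensitive reporter would test that mechanism directly. The result would not show that the full-length proteins normally suppress decay, or that the motifs bind equally tightly.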